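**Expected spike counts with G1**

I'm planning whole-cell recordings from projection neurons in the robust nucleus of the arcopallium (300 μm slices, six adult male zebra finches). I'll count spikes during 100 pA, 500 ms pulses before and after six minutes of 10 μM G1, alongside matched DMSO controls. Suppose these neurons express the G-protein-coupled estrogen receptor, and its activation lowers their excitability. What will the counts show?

Let's start with the pulse. These neurons fire tonically, so 100 pA for 500 ms should give us a train with room to fall. What else could change that train?

First, the pipette dialyses the cell while DMSO reaches its membrane. Either could shift firing, but our matched controls experience both for the same time. Washout would have to abolish receptor signalling to hide the effect, which is unlikely in a short recording.

Next, G1 is hydrophobic, so tubing and tissue will take some up. We would need to lose nearly all of it to matter, because 10 μM is roughly a thousand times its mammalian binding constant.

That generous dose could also reach other targets, such as tubulin or ion channels. To overturn our prediction, those actions would have to excite the cell enough to cancel the receptor's effect within six minutes, and we have no particular reason to expect that. Attributing the response to the receptor would be a separate step, helped by the antagonist G15.

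So we should see fewer spikes per pulse after G1 than at baseline, with little change in DMSO controls. The size of the drop remains to be measured.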